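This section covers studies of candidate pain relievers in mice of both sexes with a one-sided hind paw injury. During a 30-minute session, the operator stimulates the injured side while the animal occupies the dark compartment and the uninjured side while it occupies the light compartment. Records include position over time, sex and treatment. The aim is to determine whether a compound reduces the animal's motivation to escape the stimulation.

Adopt these steps before collecting data. Steps 5 and 6 matter most, because simply averaging the sexes assumes that both learn the task.

1. Pilot each sex, ideally with sham and unstimulated controls. This tests the protocol and supplies the variability needed to set group sizes.

2. Plot individual percent time in light in six five-minute bins, grouped by sex and treatment. Totals can look the same in learners and nonlearners, and cumulative plots are strongly autocorrelated.

3. Record each animal's shift as its last bin minus its first, to account for initial preference.

4. Run a repeated-measures mixed model with sex, treatment, bin and all interactions. A sex-by-bin term can flag different learning, although small samples often miss it.

5. Qualify the vehicle group of each sex separately. Require overall dark preference and increasing time in light, reviewing the mean shift, confidence interval and count of rising animals. Conditions adequate for males may produce no avoidance in females.

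6. Report the drug result as inconclusive in any sex that does not qualify, and display its data. Combine sexes only when both qualify and behave similarly. Including a sex with nothing to relieve can cut the apparent effect by about half.

7. In qualifying animals, report the difference between compound and vehicle shifts with a confidence interval. Separate within-group tests do not compare treatments.

8. Collect crossings and withdrawal thresholds. Crossings help detect sedation but also vary with time in light. Thresholds detect sensory analgesia, even where avoidance is absent.

9. After a failure, trial greater force, shorter stimulus intervals or prior training confined to each compartment. These may restore avoidance, but require validation in nerve injury models.

Failure in females is sparsely documented and unexplained. Never use it as grounds for excluding them or inferring less pain.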